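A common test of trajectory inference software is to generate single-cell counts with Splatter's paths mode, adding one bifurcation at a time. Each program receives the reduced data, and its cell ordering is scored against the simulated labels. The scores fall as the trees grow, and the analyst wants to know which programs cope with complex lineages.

A quick ranking could blame programs for the simulator's geometry. Each waypoint equals its parent plus random log-expression changes, with nothing forcing it away from earlier segments. More branches therefore mean more chances for non-adjacent segments to meet after projection, which misleads some programs far more than others.

It follows that you must separate overlap from complexity. Calculate the fraction of nearest-neighbour edges joining branches without a shared branchpoint, before and after reduction. This diagnostic is unvalidated, so inspect plots too. Rank programs only at levels where such edges are rare, then repeat with a differently constructed simulator.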